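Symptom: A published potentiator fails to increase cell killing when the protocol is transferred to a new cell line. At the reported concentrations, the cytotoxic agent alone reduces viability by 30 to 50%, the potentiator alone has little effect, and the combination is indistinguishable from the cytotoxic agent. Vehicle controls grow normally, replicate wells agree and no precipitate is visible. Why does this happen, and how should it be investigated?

Most likely the published concentration or timing does not engage the potentiator's target in this line, since uptake, efflux and serum binding vary. Alternatively, the line may lack the target or not depend on it to survive this damage. A short metabolic assay can also miss potentiation by counting arrested or doomed cells as viable.

Run a dose matrix alongside the original line, with the potentiator at 0.1 to 10 times the published concentration, added simultaneously or several hours earlier. Include a marker of target engagement.

Failure in both lines points to the stock or protocol. Absent engagement in the new line calls for more compound, longer exposure or less serum. If the target is engaged, try a clonogenic assay. If that and target knockdown show no sensitization, choose another line.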